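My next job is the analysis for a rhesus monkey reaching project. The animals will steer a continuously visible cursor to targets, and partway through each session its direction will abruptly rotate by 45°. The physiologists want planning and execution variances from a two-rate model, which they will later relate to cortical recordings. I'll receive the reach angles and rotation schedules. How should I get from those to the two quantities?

Planning noise carries over to the following reach, whereas execution noise draws a correction in the opposite direction, so they push lag-one autocovariance opposite ways. In healthy adult humans doing this task, residual variance and group-mean autocovariance both go up at onset, which favors growing planning noise. A constant-noise fit misses that. If the noise really follows the fast state, such a fit with equal planning variances would hand the physiologists too much execution variance and too little fast planning variance.

My priority is therefore one extra parameter, κ. Both states keep a planning variance s², and the fast state gets an additional κ²(m² + P). I'll propagate its mean m and variance P using just the model and rotation schedule, without conditioning on the animal's reaches. I'll also build a version driven by recent error, as either explanation could be right.

For the likelihood, I'll use a generalized Kalman filter in which execution noise affects the reach and the subsequent update. It's serviceable, if not proven better than the ordinary filter. I'll verify it against the full output covariance calculation. Any fitted fraction of execution noise that the learner discounts is too unreliable to interpret animal by animal.

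Then I'll slide a 21-trial window along the residuals, average variance and lag-one autocovariance across animals, and draw each model's predictions on top. I'll include error-dependent execution noise, which AIC alone won't cleanly distinguish from scaled planning noise.

Is this certain to work? No. I can't assume that the human pattern extends to monkeys. Even with the correct scaling, execution variance error shrinks by only about 40%, and planning variance still comes out low.

So I'll choose from the onset plots. If constant noise accounts for both, it stays. Higher variance with lower autocovariance means fitting varying execution noise. If both increase, I'll deliver both versions of varying planning noise.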